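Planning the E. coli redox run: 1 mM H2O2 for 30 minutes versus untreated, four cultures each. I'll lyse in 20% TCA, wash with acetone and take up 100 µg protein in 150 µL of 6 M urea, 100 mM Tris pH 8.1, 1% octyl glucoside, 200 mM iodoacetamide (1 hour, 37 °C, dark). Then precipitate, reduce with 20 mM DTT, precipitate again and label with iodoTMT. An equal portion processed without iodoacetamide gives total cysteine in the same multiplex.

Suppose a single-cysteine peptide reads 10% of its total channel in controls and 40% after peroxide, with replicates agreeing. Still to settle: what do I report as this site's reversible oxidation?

TCA denatures proteins and protonates thiols, largely freezing their redox state at lysis. Iodoacetamide then caps the free thiols, DTT releases the reversibly oxidised ones, and iodoTMT labels what was released. In the portion without iodoacetamide, both pools receive the tag. The blocked-to-total ratio is therefore the reversibly oxidised fraction, and using each culture's own total cancels changes in protein abundance.

Any free thiol that escaped blocking would count as oxidised, so is the block sufficient? At roughly 1% cysteine, 100 µg of protein contains about 10 nmol. The 150 µL of 200 mM iodoacetamide supplies 30 µmol, a roughly 3,000-fold excess. At that concentration and pH 8.1, exposed thiols react with half-lives on the order of seconds, and they have an hour at 37 °C. The acetone wash removes TCA that would lower the pH, while urea and detergent keep the already denatured protein accessible. Escape should be far too small to matter against a 10% reading, and it offers no explanation for a reproducible rise to 40% in identically processed samples. The ratios can be used as measured.

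**Report this site as 10% reversibly oxidised in untreated cells and 40% after 1 mM H2O2 for 30 minutes, an increase of 30 percentage points, or fourfold.** Calculate the ratio separately for each culture and give the mean and standard deviation for the four cultures per condition. Define the measure as DTT-reducible cysteine divided by free plus DTT-reducible cysteine. Since the peptide contains only one cysteine, the change can be assigned to that residue.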